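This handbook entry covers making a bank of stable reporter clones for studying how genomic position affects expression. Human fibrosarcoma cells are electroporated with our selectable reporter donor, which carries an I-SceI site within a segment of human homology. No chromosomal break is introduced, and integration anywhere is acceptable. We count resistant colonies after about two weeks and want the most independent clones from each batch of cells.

The customary first step is to linearize the plasmid, but here that can sacrifice roughly two-thirds of the colonies.

1. Deliver circular donor with a few micrograms of messenger RNA encoding nuclear-localized I-SceI, so that ends appear only after entry.
2. Pilot pre-cut and uncut donor alongside at equal total DNA, because the advantage is thinly documented and linearization helps in other systems.
3. Plate about 500 unselected cells per condition to measure plating efficiency, since survival may differ.
4. Calculate colonies / (cells plated × plating efficiency), and scale up the best condition.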